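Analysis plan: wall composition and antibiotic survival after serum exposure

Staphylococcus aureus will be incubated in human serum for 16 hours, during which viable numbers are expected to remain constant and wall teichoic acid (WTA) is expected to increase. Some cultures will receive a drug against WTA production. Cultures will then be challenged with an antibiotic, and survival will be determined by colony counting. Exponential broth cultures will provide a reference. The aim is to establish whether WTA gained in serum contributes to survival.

Survival will be interpreted only for treatments shown to prevent the WTA increase. A large multiple of the broth MIC will not count as evidence. In serum, the export inhibitor targocil can leave D-alanylated WTA above baseline at 128 µg/ml, so unchanged survival could simply reflect an incomplete block.

Treatments. Separate cultures will receive the TarO inhibitors tarocin A1 (64 µg/ml) or tunicamycin (128 µg/ml) throughout incubation. These act at the first step and are expected to prevent the rise. Any targocil arm is expected to retain elevated WTA. Each independent experiment will include broth and serum-only controls and use a single serum batch.

Viability. Counts before and after incubation must show that doses are sublethal. Stable counts will not be taken as drug activity, since untreated cells do not multiply either.

Verification. WTA will be extracted from equal cell numbers. Polymer will be quantified by native polyacrylamide electrophoresis with alcian blue staining, and D-alanine will be assayed enzymatically in the same extracts. After confirming a clear rise in the serum-only control, we will calculate for each measure:

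Fraction remaining = (inhibitor − broth)/(serum − broth).

Both fractions must be near zero. Otherwise, the dose or compound will be changed and the experiment repeated.

Challenge. All groups, including broth-grown cells, will meet the antibiotic in serum to equalise protein binding. Log survival in each verified arm will be compared with the serum-only control.

Interpretation. The two TarO inhibitors must agree, because tunicamycin can also impair peptidoglycan synthesis. Peptidoglycan will be measured by dry weight or fluorescent D-amino acid incorporation before any effect is assigned to WTA. Conclusions will concern only newly accumulated WTA. Gene deletions test a different question and will be analysed separately.

Limits. Support for these starting doses is narrow, and targocil's weaker performance is unexplained. Verification will therefore be repeated for every strain and medium.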